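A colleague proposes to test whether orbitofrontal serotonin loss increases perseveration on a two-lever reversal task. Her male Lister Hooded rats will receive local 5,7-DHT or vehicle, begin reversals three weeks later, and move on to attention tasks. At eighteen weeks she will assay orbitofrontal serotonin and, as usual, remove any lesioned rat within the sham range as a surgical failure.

The exclusion rule should go. These lesions remove most tissue serotonin at three weeks, but by eighteen the values can look normal even in animals that were impaired.

She should add at least five lesioned rats and five shams to the same surgery batch, with identical care and training, and choose them randomly for orbitofrontal assay as reversals begin. Their tissue will show whether the procedure produced depletion when it counted. Poor depletion then calls for correcting the procedure. Given strong depletion, she should retain the tested rats despite sham-range terminal results.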